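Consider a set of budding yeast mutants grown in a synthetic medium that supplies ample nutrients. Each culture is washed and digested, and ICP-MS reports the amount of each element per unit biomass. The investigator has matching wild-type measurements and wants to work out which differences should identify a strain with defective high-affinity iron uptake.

Pellet contents reflect both supply and regulation. Cells may buffer essential metals while unneeded molybdenum varies, so defective uptake can leave Fe, Cu, Co, Mn and Zn looking normal. Empirically, Mo can rise, although Fe or Cu sometimes falls.

Therefore calculate Z = (normalized strain value − reference median) / robust standard deviation, and select Mo above 3.5, or Fe or Cu below −3.5. Read high Mo first as possible iron deficiency, including poor copper supply, and second as mitochondrial dysfunction. Evidence is thin, so verify with fet3Δ controls and iron or copper rescue.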